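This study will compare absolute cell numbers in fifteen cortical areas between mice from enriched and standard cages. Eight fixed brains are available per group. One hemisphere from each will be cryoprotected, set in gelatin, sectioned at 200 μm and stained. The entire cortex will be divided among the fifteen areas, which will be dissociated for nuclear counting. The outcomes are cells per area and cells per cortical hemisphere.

Area counts will be calibrated within each animal, because this preparation can lower their sum by roughly 25-30% despite apparently complete collection.

The opposite cortex will be removed in one piece and counted, following identical rules for outer limits and white matter. Each dissected area will be homogenized in 500 μl containing DAPI and sampled directly. We will define F as the intact total divided by the sum of the fifteen areas. Every area count will be multiplied by its own animal's F before group means are calculated.

We will tabulate raw counts and factors, and inspect F for consistency across animals and housing groups. Intact totals will be checked against independent counts with the same anatomical definition. Agreement between corrected sums and intact totals is guaranteed by the arithmetic and will not count as validation.

If an intact cortex is unusable, that animal will receive a flagged estimate using 1.4, with a range of at least 1.25-1.6 because support for this borrowed value is limited. All corrections assume hemispheric symmetry and equal fractional loss across areas and cell types.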